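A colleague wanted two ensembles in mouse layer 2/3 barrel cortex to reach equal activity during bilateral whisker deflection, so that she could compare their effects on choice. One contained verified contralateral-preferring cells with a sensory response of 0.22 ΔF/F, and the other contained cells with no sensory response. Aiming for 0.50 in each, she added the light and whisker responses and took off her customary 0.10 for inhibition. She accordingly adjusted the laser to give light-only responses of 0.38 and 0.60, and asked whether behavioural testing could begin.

Neurons that are well driven by the whiskers respond to simultaneous light and touch at about the sum of their separate responses. The loss of roughly 0.1 ΔF/F belongs to untuned and oppositely tuned cells. Her allowance is therefore reasonable for the silent ensemble, but it should be removed from the driven one.

At the present settings, the driven ensemble should reach 0.38 + 0.22 = 0.60, while the silent one reaches 0.60 − 0.10 = 0.50. A behavioural difference that she credited to tuning could then reflect unequal activity.

She should lower the driven ensemble's light-only response to 0.50 − 0.22 = 0.28 and leave the other at 0.60 for now. Before testing behaviour, she should mix light-only, whisker-only, combined and blank trials in one session and confirm that both groups land near 0.50. This check matters because it is unsettled whether the loss is a fixed amount or grows with optical drive. Finally, she should describe the ensembles as matched in fluorescence, since equal calcium signals do not guarantee equal spike counts.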